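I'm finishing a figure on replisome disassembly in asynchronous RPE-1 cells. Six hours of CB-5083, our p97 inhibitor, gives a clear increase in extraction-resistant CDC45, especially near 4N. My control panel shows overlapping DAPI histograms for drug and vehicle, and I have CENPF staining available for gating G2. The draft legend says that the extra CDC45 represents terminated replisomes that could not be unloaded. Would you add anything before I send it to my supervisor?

Your overlapping histograms were taken after six hours of p97 inhibition, when a nearly motionless culture can look just like a cycling one. The treatment appears to hold up every phase, so cells pile up nowhere. A cell near 4N may simply be stuck late in S phase, with CDC45 on forks that have yet to meet.

Add a panel that follows cells labelled before treatment.

First, expose parallel cultures to 10 µM EdU for 20–30 minutes and take one for time zero. Wash the rest thoroughly and add CB-5083 at your usual dose, or vehicle. Take samples at three and six hours, plus a time when vehicle cells have completed S phase, as established in a pilot. Stain them for EdU, DNA and phospho-histone H3.

Next, gate the undivided EdU-positive population and plot its position over time, where position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Make sure the vehicle curve rises from near 0.5 towards 1. The gap between the curves is your key result. Alongside it, report what fraction of labelled cells has reached 4N or divided into G1.

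Then compare mitotic fractions, and measure synthesis by adding EdU to separate cultures just before harvest. I would expect the inhibitor to lower both. Be careful with your G2 gate, because p97 inhibition dims CENPF and leaves G2 nuclei smaller.

Your interpretation of the G2 signal is supported if the treated cohort keeps up and synthesis is normal. If it trails, write that the signal may include both stalled and terminated replisomes, which DNA gating cannot separate. Test unloading by depleting LRR1 or UBXN7, which can cause retention while sparing EdU incorporation. Word any claim of arrest outside S phase cautiously, since it rests on markers.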